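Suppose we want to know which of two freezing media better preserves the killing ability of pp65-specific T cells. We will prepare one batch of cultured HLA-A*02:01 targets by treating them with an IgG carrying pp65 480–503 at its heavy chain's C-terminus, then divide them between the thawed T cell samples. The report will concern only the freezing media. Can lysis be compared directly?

Start from what produces lysis: T cells recognize surface peptide–MHC. With a fusion that has a native upstream flank and ends at the epitope, those complexes have two possible sources:

Total display = display after cytosolic delivery + loading from outside.

The total cannot establish the first term, which matters whenever delivery is the claim. Here the claim concerns T cell fitness. Either source marks a target, and both samples face the same batch, so the split drops out of the comparison. Keep 480–503 and compare lysis at matched effector-to-target ratios.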